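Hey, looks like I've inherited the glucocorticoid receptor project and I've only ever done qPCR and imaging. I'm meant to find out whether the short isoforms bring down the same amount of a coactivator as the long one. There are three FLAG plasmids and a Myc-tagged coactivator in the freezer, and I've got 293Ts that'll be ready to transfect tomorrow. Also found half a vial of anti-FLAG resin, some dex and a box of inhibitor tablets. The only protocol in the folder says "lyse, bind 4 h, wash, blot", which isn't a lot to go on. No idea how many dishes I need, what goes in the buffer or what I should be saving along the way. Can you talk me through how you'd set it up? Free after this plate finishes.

I'd seed eight 10 cm dishes: each isoform and empty vector, with and without dex.

1. Transfect 4 µg FLAG plasmid plus 4 µg coactivator, using charcoal-stripped serum.
2. After 24 to 48 hours, add 100 nM dex or vehicle for one hour. Maintain this in all buffers.
3. Lyse for 30 minutes on ice in 1 ml of 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40, 10% glycerol, inhibitors, 2 mM magnesium chloride and Benzonase. Add 20 µg/ml MG132, since tablets barely inhibit the proteasome, which might degrade short isoforms. Spin, saving the pellet and 5% input.
4. Rotate with 20 µl washed resin for four hours at 4 °C. Sample the whole slurry before and after to check for degradation. Save the unbound fraction.
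5. Wash four times, then boil in sample buffer.
6. Blot with rabbit anti-Myc and anti-FLAG, avoiding mouse heavy chain signal.

Compare bound/input Myc, minus the empty-vector ratio, at similar FLAG recovery across three repeats, since isoforms often express unequally and can alter coactivator levels.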